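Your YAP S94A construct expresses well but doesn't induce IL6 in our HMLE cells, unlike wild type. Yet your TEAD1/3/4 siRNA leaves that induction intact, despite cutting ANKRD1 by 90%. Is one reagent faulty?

Probably neither is faulty. S94A disrupts TEAD binding but can also weaken YAP's association with SRF, which can drive IL6 in basal-type mammary cells. With ANKRD1 down 90%, your induction most likely doesn't need TEAD.

SRF's role needs confirming in your cells, so compare vector and wild type with control, TEAD or SRF siRNA. Knock down 48 hours before expressing YAP if you can, since established IL6 expression can sustain itself through feedback. Include mock-transfected cells, because siRNA delivery can itself induce IL6. If SRF knockdown removes YAP's gain over vector, compare SRF co-immunoprecipitation with wild type and S94A.

Residual TEAD or untargeted TEAD2 could still be enough for IL6. Check TEAD2 by qPCR and remaining protein with a pan-TEAD western, adding TEAD2 siRNA if it is expressed. A pan-TEAD inhibitor makes a good independent check. If neither partner explains it, compare S94A's nuclear localisation with wild type.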